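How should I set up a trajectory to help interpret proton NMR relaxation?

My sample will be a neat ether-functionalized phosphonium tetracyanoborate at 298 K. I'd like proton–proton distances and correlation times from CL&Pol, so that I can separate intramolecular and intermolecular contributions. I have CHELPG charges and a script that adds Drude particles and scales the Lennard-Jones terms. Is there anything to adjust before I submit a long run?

Yes, give the anion atomic dipole moment corrected Hirshfeld (ADCH) charges. With CHELPG, the polarizable model of your liquid at 298 K has anions that tend to bunch together, and both ions diffuse too slowly by a factor of several. Although the anion has no protons, its charges therefore affect your answer. Intermolecular relaxation depends on how quickly cations move past one another, so you would be feeding the wrong translational timescale into the analysis.

Next, tell your script to scale Lennard-Jones well depths for cation–anion interactions and no others. ADCH with that setting agrees with experiment on diffusion and especially on density. If the script also weakens like-ion interactions, the ADCH liquid becomes too low in density and diffuses around an order of magnitude too quickly.

Don't accept the old charges because the ether cation outruns its alkyl analogue, or because a fixed-charge run at 400 K looks plausible. Both can be true while your timescales are badly off. Make the two edits, re-equilibrate, and take your distances and correlation functions from the new trajectory.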